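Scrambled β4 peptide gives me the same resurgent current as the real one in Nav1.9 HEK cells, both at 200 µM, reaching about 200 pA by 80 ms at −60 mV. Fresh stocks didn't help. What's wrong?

My best bet is that you're seeing Nav1.9's own gating, with neither peptide contributing. Nav1.9 resurgent current peaks within a few milliseconds and decays, so your slow rise over 80 ms is probably window current. At −60 mV, activation and inactivation overlap, so channels can recover and reopen without a blocker. Fresh stocks won't help, because 200 µM β4 peptide doesn't induce resurgent current in wild-type Nav1.9.

The quickest test is to interleave about five cells each with no peptide, scrambled and β4. Record at a fixed time after break-in, say five minutes, because Nav1.9 drifts during dialysis, especially with fluoride.

- If the current remains without peptide, it's probably intrinsic. Repolarize from +30 mV to between −120 and −20 mV for 1 s and normalize to the transient peak. Window current should persist and follow activation × availability × driving force.
- If it needs either peptide, suspect nonspecific block, since scrambling preserves the positive charge. Compare both at 50 and 100 µM, and try a charge-neutralized control.
- If it also appears in parental cells, suspect an endogenous current or subtraction artifact. Replace sodium with NMDG to check the carrier, and inspect unsubtracted traces. Keep leak pulses below −100 mV so they don't activate Nav1.9.

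To check the β4 lot or delivery, test it on Nav1.5 or Nav1.7, where it should produce clear resurgent current. For Nav1.9, coexpress an A-type FHF, such as FHF2A, and look near −85 mV for an early hump that cells without FHF lack. Measure it just after the tail, without subtracting the late current, which has barely developed by then.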